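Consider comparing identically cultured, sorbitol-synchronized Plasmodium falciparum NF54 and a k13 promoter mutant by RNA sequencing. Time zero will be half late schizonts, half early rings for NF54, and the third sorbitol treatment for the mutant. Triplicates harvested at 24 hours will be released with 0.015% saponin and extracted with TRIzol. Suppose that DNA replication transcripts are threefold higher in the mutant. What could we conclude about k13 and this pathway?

Sorbitol lyses red cells containing mature parasites and spares rings, which can be anywhere from newly invaded to roughly 18 hours old. Repeated treatments narrow this window, but the moment of treatment does not mark invasion. A culture containing half late schizonts and half early rings, by contrast, is at about the midpoint of invasion.

The two clocks therefore start at different biological ages. At harvest, NF54 will be about 24 hours post-invasion. The mutant will be 24 hours plus the age of its rings at the third treatment, plausibly around 30 to 36 hours in total. Could that gap produce a threefold difference? It easily could, because transcripts for DNA polymerases, PCNA and the MCM helicase rise steeply as trophozoites prepare for and begin replication over this interval. The older mutant would be expected to have more of them even if k13 had no effect. Triplicates would reproduce the offset, and identical saponin and TRIzol handling would preserve it.

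We could not conclude that k13 regulates DNA replication genes, because genotype is confounded with developmental age. Both strains should be timed from the same event, ideally a short invasion window obtained with purified schizonts followed by sorbitol. They should then be sampled at several times, with age checked by smears and against a reference transcriptome. Only a difference that persists at matched developmental stages would support an effect of the mutation on this pathway.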